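To map where a protein sits on yeast DNA, researchers fuse it to a nuclease and compare the cutting with that of unattached nuclease. If a mutation increases the unattached enzyme's activity, the protein appears to have left sites that it still occupies.

Collagen stretch is measured against each fibril's initial repeat spacing. Glycation shortens that spacing, so treated fibrils seem to stretch further even when they finish level with untreated ones. Either way, a change in the comparator is attributed to the subject.

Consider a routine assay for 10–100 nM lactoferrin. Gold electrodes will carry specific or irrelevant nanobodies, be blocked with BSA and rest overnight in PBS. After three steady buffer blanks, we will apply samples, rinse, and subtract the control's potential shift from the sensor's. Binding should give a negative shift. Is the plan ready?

This comparator is approved under one condition and used under another, where it may no longer hold still. Protein takes the place of the mutation or glycation, and the control electrode is what it disturbs. Any rise would be subtracted into a larger negative response, exaggerating binding.

The plan needs amending, because BSA-blocked nanobody controls can rise, for unknown reasons, on contact with proteins that do not stay bound. Add 10 nM lysozyme to the overnight 1× PBS for every electrode, hold at 4 °C, and rinse before taking baselines. Proceed once spare controls remain within blank variability throughout the lactoferrin range and the sensors still respond.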